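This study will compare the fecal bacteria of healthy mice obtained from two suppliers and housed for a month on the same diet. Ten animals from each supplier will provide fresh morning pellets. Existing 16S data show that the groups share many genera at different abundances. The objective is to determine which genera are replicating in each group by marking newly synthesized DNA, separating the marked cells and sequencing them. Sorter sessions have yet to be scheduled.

**Medium.** Labeling will take place in a 1:1 mixture of each animal's fecal supernatant and autoclaved, reduced BHI with hemin. Supernatant alone looks more physiological, but after tenfold dilution it produces essentially no EdU signal, probably because it fails to support replication. Neither extra buffer nor longer sorting is expected to help. The mixture should perform similarly to undiluted broth. As this expectation derives from one laboratory's healthy mice, both cohorts will be piloted.

**Preparation.** All handling before fixation will be anaerobic. Pellets will be dispersed 1:10 in PBS containing 1 mg/mL L-cysteine and cleared at 700 × g for one minute. Cells will be collected at 6,000 × g for three minutes, and the supernatant will be retained for the medium. Washed cells, resuspended in reduced PBS, will be diluted 1:10 into the mixture and incubated with 20 µM EdU at 37°C for three hours. They will be fixed in 40% ethanol, clicked with 5 µM far-red azide, washed and stained with SYBR Green.

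**Controls.** Each run will include a clicked no-EdU sample and a pure-broth sample. Signal confined to pure broth will be taken to indicate a medium problem. In that event, we will compare 0, 25, 50, 75 and 100% broth and adopt the lowest level giving near-broth labeling.

**Scheduling.** The net labeled fraction will equal the positive share of DNA-stained cells minus the no-EdU share. Session length will be calculated for each cohort as target cells/(net fraction × event rate × recovery).

**Analysis.** We will sequence starting communities, whole incubated communities, positive fractions and sheath fluid. Enrichment will be assessed against the incubated community, because incubation and processing alter composition and lose rare taxa.

**Interpretation.** Findings will be described as replication potential in the mixture, with a bias toward abundant, fast-growing genera. A genus's absence will be interpreted only after confirming that it can incorporate EdU.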